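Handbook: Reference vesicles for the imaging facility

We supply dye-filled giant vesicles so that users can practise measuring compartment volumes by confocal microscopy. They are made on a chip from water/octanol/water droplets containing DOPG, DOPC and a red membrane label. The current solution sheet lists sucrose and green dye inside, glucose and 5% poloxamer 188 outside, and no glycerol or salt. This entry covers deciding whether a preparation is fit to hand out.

1. Image a small pilot in both colours and count red rings with green interiors. Without glycerol, 5% poloxamer can break vesicles as they shed octanol. Brightfield misleads because oil is released whether they survive or not.

2. Keep the recipe if the pilot holds its dye. Survival ranges from routine to almost nil between laboratories, for unexplained reasons, so our own check decides.

3. If rings are scarce amid loose oil and green background, repeat with 0.1% w/v poloxamer outside and 0.02% inside. Excess surfactant is the first suspect.

4. If oil caps persist, separation has stalled. Set flow divided by channel cross-section to about 1 mm/s, make droplet diameter 1.2 times channel height, and allow 30 seconds. Slow, confined travel encourages detachment.

5. For remaining caps, use 25 mg/mL lipid at 2:1 DOPG:DOPC, since concentration and charge both help. Then, if necessary, centrifuge for one minute at 2,000 × g. Harder spins cause fragmentation.

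6. Recount before release, because these settings come from a single setup.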